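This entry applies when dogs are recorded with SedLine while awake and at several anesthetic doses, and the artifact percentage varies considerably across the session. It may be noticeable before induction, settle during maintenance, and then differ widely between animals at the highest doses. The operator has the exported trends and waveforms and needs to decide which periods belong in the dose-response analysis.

**Likely causes.** Movement and electrode faults are possible, but the monitor also sometimes flags heavily suppressed EEG in a still dog. Rejecting everything above an artifact threshold can therefore remove the deepest anesthesia and flatten the dose-response curve.

**First action.** Display the raw EEG with the suppression ratio and muscle activity, and check impedance.

- If the trace is nearly flat, muscle activity is low and impedance is acceptable, suspect suppression. Review anesthetic dose and blood pressure, and retain the period.
- If muscle activity is high, suspect movement.
- If impedance is poor, attend to the electrodes.
- If artifact is low, inspect the trace anyway. It may still be almost entirely suppressed.

**Confirmation.** With the electrodes undisturbed, watch for artifact to decline when continuous EEG comes back. Measure the suppressed time on the waveform, compute 100 × suppressed time / total time, and compare the answer with the monitor's suppression ratio.

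**Analysis.** Obtain a summary for each dog and condition before calculating group means, which can conceal very wide scatter. Chart artifact against suppression and muscle activity dog by dog, but do not substitute one index for another. Require a reason beyond the artifact percentage for every exclusion. Record how much each condition loses, and present the analysis both ways.

**Prevention.** Before the next experiment, forecast movement and suppression independently for every condition. Wakefulness usually brings moderate artifact, while continuous or mildly suppressed anesthetic EEG brings almost none. Pilot the protocol, exporting all four signals together, to locate the onset of heavy suppression and see whether it attracts flags.

**Limits.** At peak suppression, average artifact may greatly exceed the awake level under sevoflurane but sit beneath it under isoflurane and propofol. The reason is unknown. Evidence is sparse, time and hypotension may contribute, and the pattern may change with surgery or with other drugs, species or monitors.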